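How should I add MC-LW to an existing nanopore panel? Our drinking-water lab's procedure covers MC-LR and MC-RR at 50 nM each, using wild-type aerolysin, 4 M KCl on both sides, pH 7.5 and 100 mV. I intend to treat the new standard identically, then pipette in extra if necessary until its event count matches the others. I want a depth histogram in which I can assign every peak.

Keep MC-LW at or below 25 nM, and drop the idea of topping up to match counts. Even your usual 50 nM is too much for this congener. It produces two-level blockades that are hard to assign and frequently leave the pore blocked, more so at low voltage. Dilution brings back usable events, although it won't necessarily give you more of them.

You can check your loading by recording before and after dilution with voltage and salt unchanged. If a smaller proportion of events are stepped or uncleared afterwards, stay with the diluted solution.

Deal with the count through voltage. At 100 mV, hydrophobic MC-LW gives events too long and sparse for a sound histogram. This is a qualitative observation, so compare your own traces as you switch. At 160 mV, all three congeners can be distinguished by depth. Expect MC-RR to give two populations there, and don't assign the extra peak to a fourth compound.

Record all three references afresh at 160 mV, with MC-LW at 25 nM and the others at 50 nM.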